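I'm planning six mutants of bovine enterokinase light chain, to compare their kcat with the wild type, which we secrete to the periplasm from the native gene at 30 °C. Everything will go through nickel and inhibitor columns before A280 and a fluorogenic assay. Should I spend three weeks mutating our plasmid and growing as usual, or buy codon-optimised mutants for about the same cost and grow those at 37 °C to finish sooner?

What matters is that you'll compare samples through a bulk reading that treats all their molecules as equivalent. When a purified sample is really a mixture, the component you care about gets credit for the others' signal. People who dye virus-like particles run into this: vesicles that purify with them can carry nearly all the dye, so the particles seem far better labelled than they are.

Your A280 will credit any impaired enzyme to the active pool, pulling kcat down. If the impaired share differs between wild type and mutants, you could report six gains or losses that have nothing to do with the substitutions.

Mutate your own plasmid. Identical enterokinase light chains can differ three- to fivefold in apparent kcat when codons and expression temperature differ, and the inhibitor column doesn't level them. Misfolding is the likely explanation, though unproven, and the direction varies too much for a correction factor. Change only the mutated codons, and keep the host, induction, purification and 30 °C expression the same for all seven. If a mutant yields poorly, add flasks. Make independent preparations of each, and divide Vmax by titrated active sites if you can.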